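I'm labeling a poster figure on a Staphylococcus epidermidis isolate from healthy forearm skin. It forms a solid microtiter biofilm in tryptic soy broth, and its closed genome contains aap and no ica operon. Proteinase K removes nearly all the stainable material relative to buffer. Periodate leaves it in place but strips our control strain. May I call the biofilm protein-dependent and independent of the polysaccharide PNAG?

Yes. This pattern can mislead when a strain makes PNAG, because periodate may spare a film that needs both PNAG and protein. That varies between labs, so with potential producers you would check by running dispersin B beside periodate. Your isolate lacks ica, the genes required to make PNAG, so there is none for periodate to miss.

Go ahead with the wells you have. Plot percentage removal as 100 × (1 − treated/control) from blank-corrected absorbances, show the replicates, and label the biofilm protein-dependent and PNAG-independent under your growth conditions.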